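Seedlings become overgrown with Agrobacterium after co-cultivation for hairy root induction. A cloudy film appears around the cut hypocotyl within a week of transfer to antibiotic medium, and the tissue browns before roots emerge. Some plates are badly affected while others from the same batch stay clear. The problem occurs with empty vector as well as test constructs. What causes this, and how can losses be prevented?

The likeliest cause is that too many bacteria are carried over from co-cultivation, forming a film that the antibiotic cannot clear. Differences in inoculum and wetness would explain the patchiness, and the browning is probably secondary. In order of likelihood, check the following.

1. The inoculum is too heavy or the explants are too wet. Resuspend bacteria to an OD600 of about 0.3, inoculate only the cut end and blot well. Co-cultivate on barely moist sterile filter paper for two days at 20 to 22 °C.
2. Washing or contact with the medium is inadequate. Rinse three times in sterile water, soak for 10 to 20 minutes in 500 mg/L cefotaxime and blot dry. Press the cut ends gently into plates that are free of condensation.
3. The antibiotic is weak or uneven. Add fresh stock to agar cooled to about 50 °C, mix thoroughly and use plates within two weeks. Use 300 mg/L Timentin or 250 to 500 mg/L cefotaxime, since carbenicillin alone can fail against strains producing beta-lactamase. Transfer after three days, then weekly.
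4. A resistant contaminant is being introduced during handling. Restart from a single colony and resterilise tools between plates.

To distinguish these, streak both the film and your original strain on bacteriological medium with and without fresh antibiotic. If only the film grows on antibiotic, suspect a contaminant or resistant variant. If both grow, change the drug, and if neither does, suspect carryover or the old plates. Include mock-inoculated seedlings to reveal seed contamination or browning from wounding or antibiotic alone.

Lightly affected seedlings can often be saved by washing and moving them to fresh plates, but discard soft, brown ones. Keeping only about five per plate limits losses. If overgrowth persists, try meropenem at about 25 mg/L or, if your species allows, induce roots on composite plants in rockwool or vermiculite, which needs no antibiotic clearance.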